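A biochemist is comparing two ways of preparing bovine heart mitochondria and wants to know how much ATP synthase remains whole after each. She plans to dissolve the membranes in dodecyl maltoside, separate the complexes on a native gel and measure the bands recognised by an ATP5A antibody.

ATP5A occurs in holoenzyme, with signal H, and smaller species, with signal S. The assembled fraction is H/(H + S). In blue-native gels, Coomassie G-250 can detach F1 from a fraction d of holoenzymes, giving (1 − d)H/(H + S). Because d is unknown and may vary between samples, this underestimate cannot be corrected. Swapping detergents leaves the dye present. Therefore use high-resolution clear-native PAGE: omit Coomassie entirely, supply charge with 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer, and read H/(H + S) semi-quantitatively.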